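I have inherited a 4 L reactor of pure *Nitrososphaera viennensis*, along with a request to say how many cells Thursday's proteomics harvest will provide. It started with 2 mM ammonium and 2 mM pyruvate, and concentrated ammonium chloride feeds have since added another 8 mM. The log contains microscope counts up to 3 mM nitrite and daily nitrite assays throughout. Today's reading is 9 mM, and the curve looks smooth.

The natural first move is to multiply 9 mM by the early yield, normally 3–3.5 × 10⁷ cells/mL per mM, and promise over 10¹² cells. But those feeds contained no pyruvate. The cells fix CO2, yet they need pyruvate to scavenge their peroxide, and it gets consumed doing so. Growth may have ended days ago beneath that smooth curve.

I need pyruvate to total at least half the cumulative ammonium. That means 5 mM, so I am 3 mM short, or 12 mmol for this reactor. I will count a sample today, add the missing pyruvate, and recount before Thursday to see whether growth resumes. I will also look for bacteria, since the supplement favours them. The ratio is only a working recipe, which makes that recount important.

Until then, I will budget on the plateau expected for this medium, around 1.8 × 10⁸ cells/mL. That gives roughly 7 × 10¹¹ cells before collection losses. The nitrite calculation could have overstated the harvest by half or more.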